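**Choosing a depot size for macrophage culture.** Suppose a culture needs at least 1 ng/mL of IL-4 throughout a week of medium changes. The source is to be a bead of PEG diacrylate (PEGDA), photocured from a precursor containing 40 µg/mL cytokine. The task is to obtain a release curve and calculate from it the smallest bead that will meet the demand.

The calculation requires measured output of active IL-4. A curve borrowed from concentrated lysozyme can overstate delivery enormously: dilute IL-4 cured into 4 kDa PEGDA with Irgacure 2959 yields less than 2% in detectable form in PBS. Begin with trial beads at the working concentration, a bioassay, and controls for losses during curing and sample handling. Where these point to the cure or gel, the first alternative to try is soaking cured, washed blank beads in IL-4. Test both kinds in the same culture medium, then size the bead from the active amount delivered between changes.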